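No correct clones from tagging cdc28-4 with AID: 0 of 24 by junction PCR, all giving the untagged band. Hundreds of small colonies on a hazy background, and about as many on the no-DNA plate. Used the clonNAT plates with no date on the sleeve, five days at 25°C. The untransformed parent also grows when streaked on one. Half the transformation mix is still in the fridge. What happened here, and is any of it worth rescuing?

Your selection failed, almost certainly because those plates had too little active clonNAT. The parent grows on them, so you were picking untransformed cells.

The refrigerated mix is worth rescuing. Recover it in YPD for about four hours at 25°C, then spread it on fresh YPD with 100 µg/ml clonNAT, added once the agar cools to about 55°C. Allow three to five days at 25°C. Stop picking from the old plates, but replica plate them onto the new batch for a second chance.

Streak the parent and a known resistant strain alongside. If the parent still grows, check whether it already carries natMX, perhaps with TIR1, and switch markers if so. Make more cassette meanwhile, since the stored cells will have lost some viability.

If a fresh transformation on good plates also fails, the already weakened Cdc28 may not tolerate the tag, even without auxin. Check by tagging a diploid and dissecting tetrads.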